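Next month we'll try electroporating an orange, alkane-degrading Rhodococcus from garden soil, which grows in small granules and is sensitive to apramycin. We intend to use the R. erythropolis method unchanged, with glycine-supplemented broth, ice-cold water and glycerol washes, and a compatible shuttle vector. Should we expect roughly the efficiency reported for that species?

I wouldn't count on it. You are moving a method to cells that already cling to each other, and shared ancestry won't tell you whether its handling makes that worse. Cells inside aggregates probably encounter less DNA and an uneven pulse.

With your granules, I suspect that the chilled washes could push the yield well below the published figure, and make a usable isolate seem hopeless.

Nocardia cholesterolicum can clump and transform poorly after ice-cold washing, yet does much better washed at room temperature. That is thin evidence from another genus, so check it. Divide one culture between cold and room-temperature washes, equalise the final densities, and chill both alike before identical pulses. Compare clumping by microscopy and colonies per microgram, then repeat with fresh cultures. If cold is the problem, the warmer washes should improve both, and you should adopt them.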